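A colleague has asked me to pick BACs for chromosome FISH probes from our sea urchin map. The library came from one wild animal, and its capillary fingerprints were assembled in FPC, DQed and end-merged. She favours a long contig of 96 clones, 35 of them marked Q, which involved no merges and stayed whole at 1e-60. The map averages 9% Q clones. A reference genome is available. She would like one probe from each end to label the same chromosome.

That contig is still 36% Q clones (35/96) after DQing, well above the roughly 20% that warns of chimerism. Having no merges and surviving 1e-60 don't clear it, because strong false joins form in the initial build and usually resist stricter cutoffs. Before choosing probes, I'll align repeat-masked BAC ends from along it, splitting only if at least two clones anchor to each of two chromosomes or distant regions. This warning sign hasn't held in every lab, so I'll anchor a few other Q-rich and random low-Q contigs for comparison.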